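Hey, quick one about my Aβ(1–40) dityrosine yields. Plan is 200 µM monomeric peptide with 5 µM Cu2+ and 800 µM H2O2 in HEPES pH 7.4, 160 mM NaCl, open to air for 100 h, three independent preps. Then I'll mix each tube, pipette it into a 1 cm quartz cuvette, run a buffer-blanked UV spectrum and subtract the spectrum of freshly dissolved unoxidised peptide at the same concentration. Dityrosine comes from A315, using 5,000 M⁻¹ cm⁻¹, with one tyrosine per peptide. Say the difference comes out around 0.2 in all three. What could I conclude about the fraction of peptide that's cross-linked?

Let's start with the arithmetic. An absorbance of 0.2 gives 40 µM dityrosine, and with two peptides per link we get 80 µM out of 200, or 40% cross-linked.

But the spectrometer counts any light that misses the detector. We have nearly 0.9 mg/mL Aβ sitting in salt with copper for four days, so we should expect extensive aggregation, and mixing puts those aggregates in the beam. Neither buffer nor fresh monomer subtracts their scattering. Would it be big enough? Just 0.1 would halve our estimate, and such a suspension could give roughly tenths of an absorbance unit at 315 nm. With no dityrosine at all, we could still see 0.2 in all three tubes.

So we can't conclude 40%. Some cross-linking is likely, but that figure is probably a substantial overestimate. We should first look at 350 to 500 nm, where dityrosine barely absorbs and scattering leaves a sloping tail. Spinning won't fix the measurement, because cross-linked peptide pellets too. For a real fraction, we should acid-hydrolyse the whole sample and quantify dityrosine against a standard by LC-MS or HPLC with fluorescence detection, then divide twice that amount by total peptide.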